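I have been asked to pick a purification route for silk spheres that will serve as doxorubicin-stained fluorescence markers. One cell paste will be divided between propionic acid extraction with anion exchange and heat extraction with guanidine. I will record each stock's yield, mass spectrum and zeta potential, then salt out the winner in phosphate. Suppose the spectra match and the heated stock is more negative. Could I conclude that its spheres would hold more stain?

Variation between fermentations would be the usual objection, but there is only one cell paste. The weak link is that I would be ranking components and applying the ranking to something built from them. Matching masses say nothing about folding, and differently folded chains probably pack with different residues on the outside. The order of their charges need not be preserved.

Here I would be testing solutions and staining spheres, and by assembling only the winner I would never discover a wrong choice. Silk from the acid route, with no guanidine exposure, can start out less negative and still yield spheres about twice as negative, holding some 1.7 times as much doxorubicin. Its extra beta-sheet may be responsible, though contaminants could be, and the loading evidence is thin.

So I could not draw that conclusion. I will carry both stocks forward, adding one volume to ten of 2 M potassium phosphate at pH 8, and measure sphere charge in 10 mM NaCl. Then I will soak 1 mg of each overnight in 1 ml of 25 µg/ml doxorubicin, assay the supernatants, and pick the route from actual uptake.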